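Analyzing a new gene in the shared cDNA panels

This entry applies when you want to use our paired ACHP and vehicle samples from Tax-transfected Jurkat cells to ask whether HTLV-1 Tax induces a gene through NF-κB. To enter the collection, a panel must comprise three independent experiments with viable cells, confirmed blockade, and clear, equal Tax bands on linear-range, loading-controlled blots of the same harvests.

1. Note the panel's entry criteria in your record, because they determine the analysis. Blocking NF-κB in cultured T cells lowers Tax protein, and where that occurs, a gene can lose induction merely because its inducer is depleted. Outcomes are not the same in every lab, so any new harvest needs its own Tax blot. These panels have already shown equal Tax under confirmed blockade, which leaves no depletion to account for and no reason to titrate plasmid.
2. Use treated and vehicle samples from the same experiment, since the protein measurements apply to those pairs.
3. Run the target and stable reference genes by qPCR, including the samples without Tax. These supply the baseline needed to show that Tax induces the gene at all.
4. Calculate fold induction separately for each experiment, so that the variation reflects independent cultures rather than repeated wells.
5. Interpret the comparison as you would any well-controlled inhibitor experiment. If ACHP reproducibly reduces induction, report this as evidence that NF-κB contributes to the gene's response to Tax.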